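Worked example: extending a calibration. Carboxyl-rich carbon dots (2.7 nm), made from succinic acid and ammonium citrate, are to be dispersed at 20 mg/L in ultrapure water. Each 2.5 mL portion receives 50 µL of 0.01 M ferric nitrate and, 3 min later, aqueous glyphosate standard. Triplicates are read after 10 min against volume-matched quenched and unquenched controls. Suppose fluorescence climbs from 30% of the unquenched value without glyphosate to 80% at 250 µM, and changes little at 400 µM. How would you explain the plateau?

Let's count the iron first. Adding 50 µL of 0.01 M stock gives us 0.5 µmol in about 2.5 mL, or roughly 200 µM. Glyphosate binds ferric iron strongly through its phosphonate and carboxylate groups, drawing it away from the dots. With roughly one-to-one binding, we expect recovery to run out a little above 200 µM, which is where it does.

Could salt be aggregating the dots and capping the signal instead? The ferric nitrate contributes an ionic strength of only about 1 mM, and glyphosate adds less. Screening would usually need tens of millimolar or more to destabilise such small, hydrophilic dots, so that is unlikely.

Why do we stop at 80%? Chelated iron remains in the cuvette and can absorb excitation light, some iron may stay tightly bound to the dots, and this unbuffered mixture is more acidic than the unquenched control. Any of these could lower the ceiling, and these readings don't apportion them, but we have no reason to require full recovery.

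We therefore explain the plateau as the end of a titration: by about 250 µM, glyphosate has complexed essentially all the iron it can remove. We calibrate on the rising portion and dilute any samples that read near 80%.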